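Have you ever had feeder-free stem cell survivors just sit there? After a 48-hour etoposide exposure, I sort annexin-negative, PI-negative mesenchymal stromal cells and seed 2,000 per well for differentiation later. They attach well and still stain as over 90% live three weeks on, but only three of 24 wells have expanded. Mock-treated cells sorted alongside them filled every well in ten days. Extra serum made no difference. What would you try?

Your survivors are most likely senescent. Etoposide readily causes lasting arrest in MSCs, leaving them attached, annexin-negative and unresponsive to serum. The three growing wells probably contain rare escapees.

I'd stain a few stalled wells for senescence-associated beta-galactosidase at pH 6 and give others a 24 to 48 hour EdU pulse, alongside subconfluent mock cells, since confluence can give false positives. Large, flat, blue cells without EdU would support senescence, and p21 or persistent gamma-H2AX foci would strengthen the case. If so, waiting is unlikely to help.

The less likely possibility is reversible arrest made worse by sparse seeding. Pool some stalled wells at about 5,000 cells per square centimetre in half conditioned medium from healthy MSCs, with 5 ng/mL FGF-2, and repeat the EdU after a week.

If you need expanding survivors, try threefold dilutions below your current dose with 4 and 24 hour exposures, and choose by colony formation at 14 days. If the dose must stay, sort enough cells to seed at differentiation density and induce after a few days' recovery, with density-matched mocks, expecting that senescence may impair differentiation.

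Freeze the three growing wells separately, as they may be clonal or genetically altered and won't represent the whole treated population.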